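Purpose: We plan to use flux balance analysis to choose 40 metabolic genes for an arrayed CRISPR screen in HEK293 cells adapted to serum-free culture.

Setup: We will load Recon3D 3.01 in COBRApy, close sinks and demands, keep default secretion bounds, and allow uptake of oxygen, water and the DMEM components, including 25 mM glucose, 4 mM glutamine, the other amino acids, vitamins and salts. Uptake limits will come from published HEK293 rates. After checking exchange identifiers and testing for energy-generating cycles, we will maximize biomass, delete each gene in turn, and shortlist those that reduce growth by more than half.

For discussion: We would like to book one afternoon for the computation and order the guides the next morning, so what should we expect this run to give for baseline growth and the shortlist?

Closing the sinks means that every biomass component has to be built from our medium, and biomass is all or nothing: one unreachable precursor stops the whole reaction. DMEM covers the essential amino acids, glucose, choline and inositol, but it contains no lipids. Our cells get whatever their serum-free supplement adds, while the model gets only what we list.

Recon3D's biomass needs several phospholipids and sphingomyelin, assembled through pooled fatty acid reactions. Human metabolism can make palmitate and oleate, but not linoleate or linolenate, so any required pool that depends on those would be blocked. Closing sinks may also cut off intermediates that the default model was getting for free. We can't tell from the setup alone which precursor would fail.

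The other worries are smaller. Our identifier check covers nutrients left closed by mistake, and published uptake rates keep us from treating concentrations as fluxes. Default secretion bounds should let waste escape. The energy cycle test guards against inflated growth, but a model that cannot grow would pass it too.

We should therefore expect zero baseline growth and no usable shortlist from the run as written. That seems more likely than not, though alternative routes in the lipid pools could rescue it. The failure could be easy to miss, because the solver can report an optimal solution with an objective of zero. Knockout ratios would then be undefined or numerical noise, and our script might return no genes, every gene or an arbitrary forty.

We should spend the afternoon establishing growth first, using the full biomass reaction and looking for something on the order of 0.02 to 0.03 per hour, which corresponds to doubling every day or so. If it is zero, we give each biomass precursor a temporary demand, find those that cannot be made, and open only small uptakes that our actual medium justifies, or repair the responsible reaction. The deletions come after that, and we hold the guide order until they have run on a model that grows.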